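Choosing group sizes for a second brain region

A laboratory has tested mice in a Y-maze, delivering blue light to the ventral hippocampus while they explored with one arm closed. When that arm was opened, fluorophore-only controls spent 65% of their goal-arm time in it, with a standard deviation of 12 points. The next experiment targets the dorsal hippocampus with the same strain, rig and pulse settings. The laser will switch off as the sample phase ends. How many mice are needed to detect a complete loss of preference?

Most people would start from the earlier control mean, and here they would be right. That baseline becomes unsafe when light moves into the delay and test, where it can bring even opsin-free mice down to chance, possibly by distracting them. In this design, illumination again ends with sampling, so 65% remains a reasonable expectation.

The expected difference is D = 65 − 50 = 15 points. For 80% power at a two-sided 5% level, n ≈ 16 × SD²/D² = 16 × 144/225, which rounds up to 11 mice per group.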